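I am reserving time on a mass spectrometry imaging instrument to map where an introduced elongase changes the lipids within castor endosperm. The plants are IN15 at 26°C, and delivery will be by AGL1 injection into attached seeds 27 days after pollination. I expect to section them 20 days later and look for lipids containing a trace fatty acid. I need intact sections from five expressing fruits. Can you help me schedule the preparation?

A lipid image shows only a seed that lasted until sectioning, and only what it contained that day. Your schedule would supply almost no suitable seeds, because injection at 20–30 days after pollination makes nearly all abort within 20 days. No gain in instrument sensitivity can make up for that.

Move the injection to about 40 days, dating each fruit by a tag attached at pollination. Half or slightly more will still be lost by your last sampling date. Later injection, at 50 days, spares more, but catches oil synthesis as it slows.

Work backwards from the sections you need. With assumed fractions of 0.4 surviving and 0.6 of survivors expressing, five usable fruits require 5/0.24, or about 21 injections. Allow that many for the final harvest, then add fruits for two earlier harvests, for sectioning damage and for a parallel empty-vector series.

A workable preparation is to grow the Agrobacterium to an optical density of 0.2 and resuspend the pellet in an equal volume of MS medium supplemented with 30 g/L sucrose and 100 µM acetosyringone. Enter the endosperm through the fruit wall with a 0.33 mm needle, open a second hole in the seed as a pressure vent, and introduce 300 µL.

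Freeze seeds 5, 10 and 20 days after injection, recording abortion in both series and reserving tissue to confirm expression. The three dates matter because a severalfold early rise in a trace fatty acid can vanish by day 20. That is known for LfKCS under the glycinin promoter, and is worth checking for your construct, since a blank late image could otherwise be mistaken for an inactive enzyme.

Image each set beside controls injected and frozen at the same ages, and treat a signal confined to day five as early activity only. Reserve the instrument for shortly after 60 days from pollination, when all three sets will be ready.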